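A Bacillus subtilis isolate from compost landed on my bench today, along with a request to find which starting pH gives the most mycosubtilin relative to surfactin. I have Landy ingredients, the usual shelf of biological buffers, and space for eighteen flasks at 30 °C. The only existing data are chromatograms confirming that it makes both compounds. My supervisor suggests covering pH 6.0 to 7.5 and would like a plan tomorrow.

The textbook design assigns buffers by pKa, MES below and MOPS above, but it could manufacture a preference for neutral pH. At 100 mM, MES can cost around five-sixths of the mycosubtilin and much of the surfactin. Its slightly steadier pH cannot compensate for that, and combining the buffers would merely spread the risk.

So MOPS will be my sole buffer. I will dissolve 20.9 g of free acid per liter of complete medium for 100 mM, bring portions to 6.0, 6.5, 7.0 and 7.5 while at 30 °C, and pass them through sterile filters. With an unbuffered set, triplicates take fifteen flasks.

The three spare places can hold MES at 6.5. Little is known about how widely the suppression applies, and this gives me a direct comparison. Should it differ from MOPS, I will need cultures at controlled pH, plus and minus MES, to rule out drift.

Next I should work out buffer capacity, 2.303 × C × f × (1 − f). Here C is 100 mM and the base fraction f is 1/(1 + 10^(7.2 − pH)). That comes to 13 mM per pH unit at 6.0, against 55 at 7.0. My lowest flasks will probably sag, so any claim about a constant 6.0 must await a reactor.

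Timing matters especially for a ratio. Surfactin may stay low for two days and then surge, and mycosubtilin may fade in stationary phase. I will measure both, with biomass and pH, at 12-hour intervals for three days, extending if either is still increasing.

My recommendation will name a pH and a harvest time, based on ratio, titer and hourly production per gram of dry biomass, read alongside the pH curves. If buffered cells grow normally yet trail the unbuffered set in product, I will revisit the buffer.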